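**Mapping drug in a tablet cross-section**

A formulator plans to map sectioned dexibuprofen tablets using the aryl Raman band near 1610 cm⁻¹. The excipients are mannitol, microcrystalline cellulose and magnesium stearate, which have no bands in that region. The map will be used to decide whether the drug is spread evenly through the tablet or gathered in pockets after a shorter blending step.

A single band is unsafe for calling a drug amorphous, because an unfamiliar crystal form can share the melt's band position. Here the question is where the drug lies, and the answer is the same whatever its physical form. One band is enough.

1. Cut a flat face on several tablets from each blending time, because uneven surfaces change the focus and the signal.
2. Map each face with fixed power and exposure, so that intensities are comparable. Choose a step smaller than the smallest pocket that would matter.
3. Subtract a local baseline and integrate from about 1595 to 1625 cm⁻¹. This window captures the drug band whether it falls at 1609 or 1614 cm⁻¹.
4. Set the detection threshold from a placebo tablet, so that noise is not counted as drug.
5. Plot the band area and compare domain sizes and distribution between blending times. Accept the distribution from the shorter blend if these single-band maps meet the usual uniformity limits.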